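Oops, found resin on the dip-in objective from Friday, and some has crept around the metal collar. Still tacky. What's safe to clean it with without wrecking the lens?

Use isopropanol and lens tissue. It's the usual cleaner for dip-in objectives and standard acrylate resins, and tacky resin should still come off, so the lens is probably fine. Keep it away from daylight and UV in the meantime so it doesn't cure further. Check the maker's cleaning instructions for your objective, and tell whoever runs the printer before you start.

Put on nitrile gloves, remove the objective and work under yellow light. Hold it with the front lens angled downwards so liquid runs away from the barrel. Blot off the bulk without rubbing, then hold a tissue dampened with isopropanol against the residue for 20 to 30 seconds to soften it. Wipe gently once and repeat with fresh tissue. Several patient rounds are safer than one hard scrub.

Clean the collar separately with barely damp, lint-free swabs, working away from the glass and any gaps. A folded corner of lens tissue is good for wicking resin out of the seam. If there's a removable resin guard or felt ring, take it off and clean or replace it. If it's a rotating correction collar, avoid turning it, because that can drag resin inside. Finish the glass with a fresh damp tissue and dry it with a hand blower.

Don't soak or sonicate the objective, scrape it or use acetone, as you could damage the coating, seals or lens cement. If a film remains, a brief wipe with PGMEA followed by isopropanol may shift it, but only use that if the manufacturer allows it for your lens.

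Inspect the front under a stereoscope or loupe, where it should reflect evenly without smears, then run a familiar test print. If it finds the interface and prints at the usual power, you're done. Hard residue on the glass, a stiff collar or haze behind the front element means it's time to contact the manufacturer's service team. A smaller resin drop next time will reduce the creep.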